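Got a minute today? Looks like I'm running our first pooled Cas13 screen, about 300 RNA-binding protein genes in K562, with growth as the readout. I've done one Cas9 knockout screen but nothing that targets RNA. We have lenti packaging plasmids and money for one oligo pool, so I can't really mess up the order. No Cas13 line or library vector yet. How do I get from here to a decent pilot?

Start with the cell line. Transduce K562 with inducible RfxCas13d (CasRx), get its matching lentiviral guide vector, and pick a clone giving strong CD46 knockdown by flow without slowed growth. Before ordering, confirm that a few essential-gene guides deplete in your final vector.

Design eight 23 nt guides per gene with TIGER, targeting shared coding exons. Add 250 non-targeting guides and 150 each against essential and expressed nonessential genes, roughly 3,000 total. The nonessentials reveal collateral toxicity, the big difference from Cas9. Check antisense orientation, cloning sites and poly-T runs before paying.

Sequence the cloned library, infect three replicates at MOI 0.3, select, and maintain 1,000 cells per guide. Collect at induction and days 7 and 14, then analyse with MAGeCK. Confirm hits with CRISPRi, especially highly expressed genes.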